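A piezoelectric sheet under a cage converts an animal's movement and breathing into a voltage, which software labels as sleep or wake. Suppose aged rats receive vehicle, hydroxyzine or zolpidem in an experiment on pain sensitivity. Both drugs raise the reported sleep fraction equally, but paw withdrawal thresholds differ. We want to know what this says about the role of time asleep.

Reported sleep combines correctly detected sleep with misread wakefulness. For a true sleep fraction S,

reported sleep = sensitivity × S + (1 − specificity) × (1 − S).

Sedated wakefulness resembles sleep, so specificity depends on the drug. At S = 0.5, losing ten percentage points of specificity adds 1.2 false hours daily, which vehicle subtraction leaves intact. Equal readings therefore do not imply equal S.

Measure S by EEG/EMG under every treatment as actually dosed. Duration remains a candidate until confidence intervals show that between-drug differences in total and NREM sleep are small beside the gain.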